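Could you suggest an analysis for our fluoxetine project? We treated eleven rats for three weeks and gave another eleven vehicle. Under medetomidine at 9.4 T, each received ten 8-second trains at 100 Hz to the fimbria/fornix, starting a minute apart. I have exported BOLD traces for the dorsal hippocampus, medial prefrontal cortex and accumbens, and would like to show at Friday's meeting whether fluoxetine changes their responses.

A quick comparison of means could credit fluoxetine with a chance difference in how many rats had afterdischarges, or bury a real effect in variance. Expect about half to show a lingering first hippocampal response. These animals also have larger late hippocampal responses and sometimes weaker prefrontal ones, so deleting train one is insufficient.

Start by sorting coded sessions. Normalize hippocampal traces to the opening baseline, preserve slow signal changes, and separate prompt from delayed first-response recovery, provided two clusters appear. Use those labels for every region.

Then compute 100 × (signal / baseline − 1) from each train's preceding 12 seconds, and average trains five to ten per rat. Test fluoxetine within classes using amplitude ~ treatment × state, anticipating only five or six rats per cell. Examine time to peak and the first train too, and rerun without ambiguous sessions.

On Friday, also show class counts and the unsplit comparison, since fluoxetine could change afterdischarge probability and bias the split. Call the afterdischarges probable unless you have electrical recordings.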